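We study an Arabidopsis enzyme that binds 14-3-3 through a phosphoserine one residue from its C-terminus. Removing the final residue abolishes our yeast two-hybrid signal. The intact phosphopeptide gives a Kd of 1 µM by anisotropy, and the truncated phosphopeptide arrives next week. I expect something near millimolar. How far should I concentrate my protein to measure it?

Enough to reach 100 µM in the well should do. Start from the intact peptide and expect roughly 3 to 25 µM, which can beat functional native motifs. Yeast must phosphorylate your construct, and the deletion may impair that step too, making moderate weakening look total. Your synthetic peptide skips that step. Titrate upward from 1 nM against 10 nM labelled peptide, keeping the range broad because this estimate comes from a few animal channel tails. Assess phosphorylation independently by running yeast extracts on phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls.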